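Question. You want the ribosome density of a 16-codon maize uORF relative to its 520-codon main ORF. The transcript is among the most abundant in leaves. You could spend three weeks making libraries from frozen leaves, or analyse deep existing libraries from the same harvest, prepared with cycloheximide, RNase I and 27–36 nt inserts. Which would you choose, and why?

Model answer. Sparse coverage is unlikely to decide the matter, given so abundant a transcript.

The existing material has already been sorted by size. If sorting removes more from a numerator than from its denominator, the ratio falls, and the surviving material cannot reveal by how much.

What is missing here is the 21–25 nt class of footprints, assigned to ribosomes with empty A-sites and present despite cycloheximide. Evidence largely from one laboratory places these disproportionately at starts, stops and the first 25 or so codons. The uORF lies wholly within such positions, so it may seem more lightly occupied than it is.

I would make new libraries, because a 27–36 nt selection probably underestimates this ratio. The error could be slight, and other laboratories report mixed results, so it needs measuring in these leaves. I would recover about 20–38 nt, set the size classes from read ends around stop codons, and verify three-nucleotide periodicity in the short class. I would then report short, long and combined densities per codon for each ORF.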